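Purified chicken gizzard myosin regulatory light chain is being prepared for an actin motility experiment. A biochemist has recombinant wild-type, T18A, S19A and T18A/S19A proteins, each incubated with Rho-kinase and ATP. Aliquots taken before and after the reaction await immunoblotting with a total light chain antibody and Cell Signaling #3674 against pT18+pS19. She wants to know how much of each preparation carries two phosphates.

Rho-kinase can modify either residue without the other, so the possible products follow from the sites remaining. Wild type can acquire both phosphates, T18A only pS19, S19A only pT18, and T18A/S19A neither.

An antibody requiring both would detect wild type alone. On blots, however, #3674 also accepts S19A bearing pT18. It follows that wild type and S19A should be positive, while T18A and T18A/S19A should be negative. Since ordinary SDS-PAGE superimposes the phosphorylated forms, a positive band cannot count phosphates.

Counting therefore requires a separation. Resolve the preparations on Phos-tag gels and measure the total light chain densities D0, D1 and D2, from the lowest band upward. The doubly phosphorylated fraction is D2/(D0 + D1 + D2). A parallel #3674 blot should place the S19A signal at D1.

Native lysates can conceal this reactivity, probably because their singly phosphorylated molecules mostly carry pS19. Immunofluorescence barely reveals it either. Specificity must thus be demonstrated per mutant and assay, including here, because the expectation derives from porcine cell lysates.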